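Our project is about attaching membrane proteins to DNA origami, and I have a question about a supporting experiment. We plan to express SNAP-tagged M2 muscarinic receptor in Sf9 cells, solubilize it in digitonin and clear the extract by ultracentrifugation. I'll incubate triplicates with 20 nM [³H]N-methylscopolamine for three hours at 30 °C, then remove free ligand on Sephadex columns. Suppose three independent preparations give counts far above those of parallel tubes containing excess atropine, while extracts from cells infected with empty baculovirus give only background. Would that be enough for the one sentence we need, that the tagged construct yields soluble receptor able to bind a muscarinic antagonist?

We need the counts to mean two things: that the binding site is the expressed receptor, and that it is in solution. Gel filtration assays of muscarinic receptors work when the detergent preserves the binding pocket and the ligand stays bound during separation. Digitonin is well established for keeping M2 competent to bind, and N-methylscopolamine dissociates slowly relative to a short column run. The SNAP tag or three hours at 30 °C could cost us some activity, but that would lower the signal, and we are supposing a large one.

Could something else carry tritium through the column? Ligand trapped in micelles or leaking into the collected fraction would appear in the atropine tubes too. An atropine-sensitive site from Sf9 cells, or one induced by infection, would appear in the empty baculovirus extracts. Those controls dispose of both explanations, and three independent preparations make a handling accident implausible.

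Membrane fragments would also elute in the void volume and bind specifically, so the column alone cannot establish solubility. However, we have already ultracentrifuged the detergent extract, and remaining in that supernatant is the accepted operational meaning of soluble. We haven't shown that the receptor is monodisperse, that every copy is folded or that the tag reacts, but the sentence claims none of those things. Nor does it require exact equilibrium or saturation, since we are reporting neither an affinity nor a yield.

With those results, we would run very little risk of misreading the experiment. We can write that the tagged construct yields digitonin-solubilized receptor that specifically binds a muscarinic antagonist, with no further work.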